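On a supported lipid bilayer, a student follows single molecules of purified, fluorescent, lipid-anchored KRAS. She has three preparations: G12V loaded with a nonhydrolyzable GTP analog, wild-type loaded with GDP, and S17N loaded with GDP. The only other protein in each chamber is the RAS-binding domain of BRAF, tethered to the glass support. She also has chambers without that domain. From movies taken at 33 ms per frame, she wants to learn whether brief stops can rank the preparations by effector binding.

**1. Should she expect S17N to stop more than G12V?**

No. That reversal can occur in stimulated cells, where S17N binds tightly to the exchange factor SOS1, which is itself often trapped. It requires a slow upstream partner, and her chambers contain no exchange factor. The only protein available to hold KRAS in place is an effector domain that prefers the active state. The usual reading therefore applies. Analog-loaded G12V should stop most, and both GDP-loaded preparations, including S17N, are reasonable negative controls.

**2. How should she carry out the comparison?**

She first lists the states, which here are free and effector-bound. The estimate Σ pᵢfᵢ becomes p × f(bound) + (1 − p) × f(free), where p is the fraction of time bound and each f is that state's trapped fraction. Chambers without BRAF supply f(free). Because the tethered domain barely moves, more binding means more trapping.

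She keeps the density below one molecule/µm² and compares matched incubation times. She starts with tracks lasting ten frames or longer and scores stays within a 50 nm radius for at least five frames, after checking those settings against her localization precision. She then reports trapped time as a fraction of tracked time, together with event frequency and zone size. As a separate measure, she calls molecules immobile when their 200 ms diffusion coefficient is under the 95th percentile for glass-fixed fluorophores.

**3. What may she conclude, and what should she check?**

She may read trapping above the BRAF-free level as effector binding and rank the preparations accordingly. The routine checks are to confirm nucleotide loading and to see that stops are rare without BRAF, since bilayer defects can also catch molecules. Her ranking applies to this defined system. Findings in cells are mixed, so she should measure trapping alongside GTP loading there before extending it to them.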